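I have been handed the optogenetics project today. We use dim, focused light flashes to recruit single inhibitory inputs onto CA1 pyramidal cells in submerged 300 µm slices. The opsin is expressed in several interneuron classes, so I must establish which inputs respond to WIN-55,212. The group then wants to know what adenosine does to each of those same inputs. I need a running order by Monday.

Most people would start by applying WIN until the response levels off. If I did that, I would probably be measuring adenosine on a synapse that was still suppressed, because this lipophilic drug clears badly after long exposures. Rescue with AM251 would leave CB1 blocked.

Do I need a plateau, though? I only need a label for each input, and a brief, submaximal dip can provide one and still reverse. Using light should not change how the drug clears.

I will first measure the flow and set it to 10-12 ml/min at 32 °C. After a 5-minute baseline, WIN goes on at 1 µM for just 2 minutes. I will look for responses near 60% of control, averaging in the failures and using baseline windows of matching length. Then comes plain ACSF for around 5 minutes. Adenosine waits until the mean has settled back into its starting range.

Support for this washout is slim, so I will pilot it and move WIN to the end if it fails. I must not report the dip as maximal CB1 inhibition.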